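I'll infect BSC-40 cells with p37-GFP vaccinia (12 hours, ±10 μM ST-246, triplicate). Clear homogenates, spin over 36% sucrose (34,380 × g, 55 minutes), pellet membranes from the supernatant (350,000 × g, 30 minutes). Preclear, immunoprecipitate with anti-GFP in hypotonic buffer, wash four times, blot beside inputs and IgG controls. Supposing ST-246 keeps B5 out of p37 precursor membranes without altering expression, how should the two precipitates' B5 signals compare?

The straightforward expectation is less B5 in the ST-246 precipitate. Without detergent, anti-GFP captures membranes carrying p37-GFP along with their other proteins, so B5 should come down when it shares those membranes and be lost when the drug keeps it out.

Could leftover virions supply the B5 instead? Wrapped virions carry both p37 and B5, and ST-246 blocks their formation, so substantial carryover would favour the untreated sample and mimic a change in precursor membranes. That would require many particles to remain above the sucrose. Vaccinia sediments at several thousand Svedbergs, which at 34,380 × g means very roughly a centimetre per minute in dilute buffer. Fifty-five minutes is ample to move virions out of the sample layer and into or through the cushion, and I am using the supernatant. Soluble structural proteins are depleted by pelleting the membranes, preclearing and washing four times, and the IgG lanes will reveal any B5 that simply sticks to beads. Carryover should therefore be too small to change the comparison.

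The original expectation holds. Across the triplicates, total B5 expression and recovered p37-GFP should be similar with and without drug. The untreated precipitate should show a clear B5 band, while the ST-246 precipitate should have much less B5 per unit of p37-GFP, approaching the IgG background if exclusion is complete.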